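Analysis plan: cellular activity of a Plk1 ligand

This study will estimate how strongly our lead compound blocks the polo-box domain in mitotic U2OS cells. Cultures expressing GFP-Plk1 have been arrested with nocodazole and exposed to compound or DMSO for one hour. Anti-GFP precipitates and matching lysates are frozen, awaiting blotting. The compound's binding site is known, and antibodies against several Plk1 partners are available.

The primary endpoint will be slow-migrating, phosphorylated PBIP1/CENP-U, a self-primed partner. BubR1 and Bub1 will not be used to estimate potency. They can shed about a third to over half of their recovery without being displaced, even under nocodazole and okadaic acid, probably because Plk1 inhibition depresses their priming kinase, Cdk1.

We will add matched cultures expressing bait mutated at a compound-contacting residue, once it shows both resistance and phosphopeptide binding in vitro. A binding-dead mutant could not reveal indirect losses.

For each bait, we will divide background-subtracted phospho-PBIP1 by precipitated GFP-Plk1 and define F as the compound ratio over the DMSO ratio. We will report 1 − F(wild type) if F(resistant) is near 1. Otherwise, 1 − F(wild type) / F(resistant) will be labeled an untested correction that assumes equal, multiplicative indirect effects.

Input PBIP1 forms will be quantified separately, and declining phosphorylation will trigger a shorter or lower-dose repeat.

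Because supporting evidence is sparse and inconsistent across laboratories, the analyst should check locally whether resistant bait loses BubR1 while retaining PBIP1.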